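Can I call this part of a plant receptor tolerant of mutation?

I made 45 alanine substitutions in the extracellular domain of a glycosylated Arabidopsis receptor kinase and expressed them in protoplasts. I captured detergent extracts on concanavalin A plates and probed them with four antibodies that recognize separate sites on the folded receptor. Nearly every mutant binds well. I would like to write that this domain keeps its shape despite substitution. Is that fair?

Best answer: Not yet. Extraction and lectin capture may alter epitope exposure or select the better-folded molecules, so many more mutants can look misfolded in cells. Stain fixed, permeabilized protoplasts for flow cytometry, including the mutants that passed. With both assays in their linear range, calculate 100 × (mutant − mock)/(wild type − mock), and flag adequately expressed mutants when all four antibodies fall below 50%. Evidence for this discrepancy is narrow, so your assays may agree. Until you have checked, claim only retained binding after solubilization and capture.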